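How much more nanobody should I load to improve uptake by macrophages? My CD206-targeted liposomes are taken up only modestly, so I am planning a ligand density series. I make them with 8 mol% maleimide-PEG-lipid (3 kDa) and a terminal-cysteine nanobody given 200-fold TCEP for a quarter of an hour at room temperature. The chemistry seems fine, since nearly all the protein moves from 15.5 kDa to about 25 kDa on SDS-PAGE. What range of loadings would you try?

Hold off on the series, because you may be varying the amount of a wrongly anchored protein. Dividing your 9.5 kDa shift by 3 kDa suggests three lipids per nanobody. A single lipid would give 18.5 kDa. Your reduction can cleave the disulfide inside the fold, supplying two more thiols to a surface rich in maleimide.

Remake the particles after only 5 minutes of room-temperature TCEP, or 15 minutes on ice, followed at once by a desalting spin. Replace half the maleimide-lipid with methoxy-PEG-lipid, leaving 4 mol% of each. Avoid dropping to 1–2%, where half or more of the protein may stay uncoupled. Compare quenched, undialyzed samples with your old preparation, looking for a dominant 18.5 kDa band and little free nanobody.

Then vary loading within roughly 12–500 maleimides per nanobody. Check a gel at each point, since efficiency falls when you add the most protein.

It has not been established that extra anchors weaken binding, so they may not explain your uptake. Find out by comparing both preparations on CD206-positive and CD206-negative cells, with free nanobody as a competitor.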